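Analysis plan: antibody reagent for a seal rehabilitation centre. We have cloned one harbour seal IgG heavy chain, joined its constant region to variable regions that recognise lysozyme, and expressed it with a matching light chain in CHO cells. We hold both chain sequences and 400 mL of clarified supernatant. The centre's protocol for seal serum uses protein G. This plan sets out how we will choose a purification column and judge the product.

The construct will determine the resin. Serum can contain several subclasses, so its overall preference may not apply to our single one. Black flying fox IgG1, for example, purifies on either protein A or G although flying fox serum favours G.

1. We will identify our subclass and align its Fc with human IgG1, comparing the protein A and G contact residues at the CH2–CH3 junction.
2. If the protein A footprint is largely conserved, we will try that resin first, since it typically allows milder elution. Sequence only predicts binding, so a pilot will decide.
3. We will wash with 25 mM Tris, 25 mM NaCl, pH 7.4, elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS.
4. We will compare heavy chain in the load, flow-through and eluate, switching to protein G if substantial intact antibody passes through below column capacity.

Acceptance requires reduced bands near 50 and 25 kDa, a size-exclusion peak matching human IgG1, and lysozyme binding detected with a secondary tested against our construct.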